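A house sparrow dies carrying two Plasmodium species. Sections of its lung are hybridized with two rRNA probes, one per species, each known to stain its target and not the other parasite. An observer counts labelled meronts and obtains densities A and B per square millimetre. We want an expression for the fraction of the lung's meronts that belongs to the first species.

A meront is counted only if it is both present and labelled. Let the true total density be N, the first species' share p, and the probes' detection probabilities a and b. Then A = apN and B = b(1 − p)N, so

A/(A + B) = ap/[ap + b(1 − p)].

In a mixed infection, this equals p only when a = b. The controls show that each probe can label its target, which says little about how often it does. We therefore need a separate measure of the total.

1. Cut four consecutive sections for the first species probe, a genus probe, the second species probe, and haematoxylin and eosin. Do so for every specimen, because a and b need not be constant.

2. Count matching regions, excluding blood stages, which lie within vessels and are no larger than blood cells. If the genus probe detects both species with probability g, and no third species is present, its density is G = gN.

3. Divide to eliminate N. This gives A/G = (a/g)p and B/G = (b/g)(1 − p).

4. Provided neither species probe outperforms the genus probe, A/G ≤ p and B/G ≤ 1 − p. Hence, before sampling error,

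A/G ≤ p ≤ 1 − B/G.

The interval's width, 1 − (A + B)/G, is the unassigned fraction. Report it alongside both ratios. Sharing it out proportionally would simply assume a = b again.

5. Gauge sampling variation from repeated genus sections. If the width is indistinguishable from zero, the interval collapses to A/(A + B). If it is clearly negative, suspect cross-hybridization or weak genus staining. Otherwise keep the interval, and infer predominance only from a lower bound clearly above half.

6. Estimate a/g and b/g as species-to-genus density ratios in several single infections of each parasite. Divide A and B by these only if they are stable and the corrected sum matches G.

These bounds rest on algebra and have not been validated experimentally, so state their assumptions with the result.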